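Can repetition rescue a comparison made in the wrong place? Two plasmids injected into medaka egg cytoplasm give similar protein yields, however many eggs are used. Injected into yolk, one far outperforms the other. Replicating a single condition cannot reveal an advantage that lies elsewhere.

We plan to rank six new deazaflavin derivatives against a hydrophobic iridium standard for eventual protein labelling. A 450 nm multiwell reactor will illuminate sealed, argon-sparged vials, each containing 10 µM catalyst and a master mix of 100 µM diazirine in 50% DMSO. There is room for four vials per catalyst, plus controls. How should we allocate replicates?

A master mix commits varied candidates to one condition, and those it suits badly score reproducibly low. Our solvent, like the injection site, could thus conceal the best performer through all four repeats.

Deazaflavin itself transforms DMSO into dimethyl sulfone during irradiation, which accelerates its decay and lowers conversion. The derivatives may do likewise, but each needs checking, so divide the vials between solvents.

1. Run two vials per derivative in phosphate-buffered saline with only 2% DMSO from stocks, confirming that each dissolves.
2. Run the other two, and the iridium standard, in 50% DMSO.
3. Use an exposure short enough to leave conversion incomplete.
4. Where DMSO lowers conversion, look for lost catalyst absorbance and a sulfone proton signal near 3.1 ppm.
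5. Rank the derivatives chiefly on their buffer results, without averaging across solvents.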